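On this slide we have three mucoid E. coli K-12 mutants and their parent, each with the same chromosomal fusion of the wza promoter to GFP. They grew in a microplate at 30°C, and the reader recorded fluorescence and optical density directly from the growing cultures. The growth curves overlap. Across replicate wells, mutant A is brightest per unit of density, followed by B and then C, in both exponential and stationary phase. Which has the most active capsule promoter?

You probably want to say A, and you are right. Let us see why that answer is safe.

Comparisons of colanic acid producers go astray when the measurement depends on where the polymer ends up. If you judge by slime, a strain that releases its polymer can outshine a more active one that keeps it attached. If you collect cells by spinning, those with attached capsule can stay in the liquid and be thrown out.

Now look at how these numbers were obtained. The instrument read a protein inside the cells, directly in the growing culture. Nobody graded a colony, and nobody discarded a supernatant. A cell contributes its fluorescence whether its polymer stays on or drifts away.

So we do the ordinary analysis. Subtract background fluorescence and the density blank, divide fluorescence by density, and express the result relative to the parent at the same stage of growth. Plot the replicates, and report that reporter activity under these conditions is highest in A, intermediate in B and lowest in C.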